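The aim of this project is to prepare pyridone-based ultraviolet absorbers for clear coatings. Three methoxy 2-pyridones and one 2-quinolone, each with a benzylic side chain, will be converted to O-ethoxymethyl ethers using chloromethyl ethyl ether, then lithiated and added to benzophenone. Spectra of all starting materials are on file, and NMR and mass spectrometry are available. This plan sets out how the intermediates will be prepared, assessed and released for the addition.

The primary endpoint will be the site of protection. Conventional silver carbonate conditions will be excluded because, with this electrophile, they can deliver only the N-isomer. Solvents of low polarity can also favour nitrogen.

Each substrate will first be tested at 0.3 M in dry DMF, with 2 equivalents of DIPEA and then 3 equivalents of chloromethyl ethyl ether, dispensed under carcinogen controls in a fume cupboard. Following 3 hours at ambient temperature and a water/ethyl acetate workup, crude NMR integrals will give the isomer ratio. Solvent polarity will be the first variable changed if that ratio is poor.

Purified fractions will be released when their acetal carbon appears near 91 ppm. A methylene at 71–78 ppm whose protons correlate by HMBC with both carbons adjoining nitrogen will be classed as N-linked. Neither mass nor a 5.7 ppm singlet will qualify a fraction.

Additions will be scored by adduct formation, because N-protected pyridones can produce the usual purple colour without reacting further. Generality is uncertain: the quinolone may alkylate on nitrogen even in DMF and still add, so it will be tested before any rejection.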